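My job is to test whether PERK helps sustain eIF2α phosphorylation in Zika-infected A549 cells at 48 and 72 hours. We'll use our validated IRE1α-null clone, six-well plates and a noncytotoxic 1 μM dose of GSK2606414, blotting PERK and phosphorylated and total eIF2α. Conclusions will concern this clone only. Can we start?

Three days of drug might suggest toxicity, but this dose doesn't kill the cells.

More interesting is that we infer a protein's role from a single blocker. That misleads when the blocker also alters a second process contributing to the result. In ordinary infected A549 cells, this drug partly lowers IRE1α phosphorylation at 48 and 72 hours, though not 24, and titration doesn't help. There I would blot phosphorylated and total IRE1α at each harvest, because downstream markers fade too early.

But that error needs IRE1α to be present, and our clone has none. It has no contribution to lose, and its blots would be blank.

I'll go ahead as written, confirming loss of PERK's slower band and comparing the eIF2α ratio with vehicle at both times.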